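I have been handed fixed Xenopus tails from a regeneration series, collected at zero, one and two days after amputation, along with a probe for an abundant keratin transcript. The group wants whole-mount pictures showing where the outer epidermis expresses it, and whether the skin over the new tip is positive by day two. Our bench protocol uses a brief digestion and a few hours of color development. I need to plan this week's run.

My first thought is that this series mixes open and healed stumps. That matters when the question concerns the notochord, which takes up reagents through a fresh cut and becomes hard to reach once skin covers it. For a weak notochord transcript, I would set my conditions on the healed tails and plan on 15 minutes in proteinase K, 10 minutes for each wash in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole. Otherwise I could mistake closure of the wound for loss of expression.

But the cells I have been asked about are the outer epidermis. They face the solution on all three days, and the covering that would shut reagents out of the notochord is itself my target. Healing puts nothing between these cells and the probe. Longer digestion could strip away the very layer I need, and a full day of color with an abundant transcript would probably blur its boundaries. I will use the bench protocol as written.

1. I will rehydrate all three groups together and set aside a few tails from each for the sense probe.
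2. I will give them the normal brief digestion and refix them, handling the tips gently.
3. I will hybridize, wash and incubate with antibody for our standard times, using shared solutions.
4. I will watch the color develop and stop the groups together when the epidermal pattern is distinct and the sense tails remain pale.
5. I will check that each healed tip still has its epithelium before scoring it. Skin farther up the same tail will show whether the staining worked.
6. I will photograph the tails under matching illumination and record where the epidermis is positive.

If an undamaged tip is blank beside well-stained skin, I can report the transcript as undetected there. My description will cover the epidermis, which is all that the group asked about.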